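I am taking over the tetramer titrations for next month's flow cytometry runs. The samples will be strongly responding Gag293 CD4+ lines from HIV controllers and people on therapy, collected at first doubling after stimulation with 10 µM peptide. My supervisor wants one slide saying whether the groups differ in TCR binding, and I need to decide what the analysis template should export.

Normally I'd export half-binding concentrations, but those come out alike in these groups even though controller lines stain at lower tetramer concentrations. So I'll keep diluting until every line hits background, confirm that control staining is comparable, and also export the last concentration giving at least twice background. A large signal alone can push that endpoint down, which means I need background-subtracted curves scaled to their own tops. If those still separate at low concentrations, the slide gets both measures. If they overlap, it gets half-binding, with signal size shown apart.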